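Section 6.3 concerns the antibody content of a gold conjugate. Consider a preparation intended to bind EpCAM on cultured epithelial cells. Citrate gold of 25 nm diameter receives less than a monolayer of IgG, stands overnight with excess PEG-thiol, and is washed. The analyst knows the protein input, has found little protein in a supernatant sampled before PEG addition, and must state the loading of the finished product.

Subtracting that supernatant from the input measures only initial adsorption. Prolonged backfilling and washing can subsequently reduce adsorbed antibody below detection, however uncrowded the surface was. Displacement by thiol is the likely cause.

The remedy is a sulfur-terminated tether, which preserves approximately half the input. React IgG with 2.5 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight in HEPES-buffered saline, pH 8.6. Incubate bare gold with about ten modified antibodies per particle for two hours, using fewer if it aggregates. Backfill overnight and wash. All incubations take place at 4 °C.

Loading is then measured on the finished particles. Obtain their concentration at 450 nm (ε ≈ 1.1 × 10⁹ M⁻¹ cm⁻¹). Release protein with DTT, heat in SDS for 15 minutes at 95 °C, and remove the gold. Quantify by fluorescently stained SDS-PAGE against native and PEGylated standards. Loading equals protein mass divided by molar mass, divided by moles of particles.

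Because the evidence is limited and laboratories differ, verify the loss with an identically processed sample lacking the tether.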